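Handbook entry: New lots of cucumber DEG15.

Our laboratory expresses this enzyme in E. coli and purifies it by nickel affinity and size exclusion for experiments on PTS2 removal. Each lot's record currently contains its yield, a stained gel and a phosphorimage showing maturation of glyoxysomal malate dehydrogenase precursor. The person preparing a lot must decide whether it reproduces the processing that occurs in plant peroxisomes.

The only substrate on record is one that unrelated proteases also cut to mature size. DEG15 acting as a general protease does likewise, so a lot without specific activity can have a perfect record. Approval requires processing of both thiolase and glyoxysomal citrate synthase.

1. Translate those two precursors with radiolabel, because they discriminate between the activities. Carry malate dehydrogenase along solely to detect proteolysis. Centrifuge at 50,000 × g for 20 minutes to remove aggregates.
2. Assay newly purified enzyme after confirming its integrity by gel. Breakdown increases overnight at 4°C and returns after size exclusion.
3. Incubate 10 µL enzyme with 10 µL substrate at 30°C, for three hours and overnight. Set 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA, since calcium favours the processing dimer of the watermelon enzyme.
4. Run mature markers to identify products, and buffer-only and inactive-enzyme controls to attribute cleavage. These controls cannot prove specificity. Add plant-derived dimer when obtainable, to demonstrate cleavability and set numerical limits.
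5. Incubate another aliquot with 0.13% β-casein at 30°C, sampling immediately and at 4 and 24 hours. Loss of casein signals general protease activity.
6. Approve the lot only if both deciding substrates give discrete mature bands not seen in negative controls. Chelator sensitivity is supporting evidence. Reject lots that cut malate dehydrogenase alone.
7. If every lot fails, which can happen despite calcium and calmodulin, leave the criterion unchanged. Express the constructs with their targeting signals in deg15 knockout plants, including a full-length control. Immunoblot for precursor and mature thiolase and malate dehydrogenase, both valid reporters in plants. Verify that inactive variants accumulate as protein, to exclude instability.

Treat this procedure as provisional. It rests on one bacterial system with no successful recombinant reference, so confirm with active plant enzyme that the conditions permit processing before adopting it routinely.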